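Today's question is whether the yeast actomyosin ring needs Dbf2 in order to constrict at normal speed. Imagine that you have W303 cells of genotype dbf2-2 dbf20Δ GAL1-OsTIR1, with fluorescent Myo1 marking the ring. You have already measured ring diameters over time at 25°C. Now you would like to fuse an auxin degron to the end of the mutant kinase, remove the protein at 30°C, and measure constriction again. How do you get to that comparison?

A degron can impair a protein before anyone induces it. Here the protein is already crippled and its paralog is gone, so a C-terminal miniAID tag kills the cells with no auxin and no galactose. Would one repeat be gentler than three? It is lethal too.

So you begin downstream. Dbf2 helps free Cdc14 from the nucleolus, and the dominant CDC14-TAB6-1 allele loosens that tether. Put this allele in first and sequence it. Only then attach 3×miniAID, selecting at 25°C and confirming that recombination kept the temperature-sensitive mutations. Now the cells grow well, yet galactose plus auxin still stops them proliferating. Verify that by spotting at 30°C, and let a western time course tell you when to film.

What do you compare against? Your old movies will not do. Film the untagged parent carrying the bypass, with the same heat, sugar and auxin, and compare rings at the same stage. Watch for rebudding and lysis, because depleted cells need not arrest neatly. Your conclusion about speed then applies to cells with loosened Cdc14 control.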